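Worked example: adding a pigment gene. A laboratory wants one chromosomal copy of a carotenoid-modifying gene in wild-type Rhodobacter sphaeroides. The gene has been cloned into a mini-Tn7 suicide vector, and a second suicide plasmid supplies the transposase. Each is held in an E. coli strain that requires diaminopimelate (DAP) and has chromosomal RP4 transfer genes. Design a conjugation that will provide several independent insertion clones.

Use four strains: the recipient, both donors and a DAP-auxotrophic helper carrying pEVS104. The donors alone may produce no integrants in this host, despite their transfer genes. Mate on DAP agar and select without DAP.

For substantially better recovery, first establish constitutive tnsABCD expression in the recipient from a replicating pBBR1 plasmid, because brief expression from a suicide plasmid is probably insufficient. Maintain selection until mating, deliver the transposon, then grow integrants without antibiotic and patch about twenty to find plasmid-free clones. Supporting data are sparse, so run several matings and record their yields.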